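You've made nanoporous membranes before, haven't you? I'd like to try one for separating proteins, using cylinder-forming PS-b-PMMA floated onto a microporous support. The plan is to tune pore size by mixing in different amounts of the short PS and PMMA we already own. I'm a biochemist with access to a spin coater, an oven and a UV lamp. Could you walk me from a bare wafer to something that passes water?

I haven't, being an AI, but this route is established. Coat a wafer carrying 100 nm oxide with hydroxyl-terminated PS-r-PMMA (about 60 to 65% styrene). Bake under vacuum at 170 °C for two days, then rinse with toluene. This makes the neat diblock's cylinders stand.

Spin 2% diblock in toluene at 3000 rpm and vacuum anneal overnight at 190 °C. Try 0, 10 and 20% homopolymer, keeping 70:30 PS:PMMA. Expect pores around 15 to 20 nm and modest tuning, since very short chains can shrink them. If you go higher, check a cleaved edge by SEM, because heavy loadings of such chains can lay the cylinders flat, leaving no through pores.

Float onto dilute HF (potentially fatal, so have trained cleanroom staff do it), transfer to water and collect on polyethersulfone. Expose to 254 nm UV, soak in acetic acid for 30 minutes (test the support first), and rinse.

Prewet with ethanol, start at 0.1 bar, and check for leaks with 50 nm gold particles.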